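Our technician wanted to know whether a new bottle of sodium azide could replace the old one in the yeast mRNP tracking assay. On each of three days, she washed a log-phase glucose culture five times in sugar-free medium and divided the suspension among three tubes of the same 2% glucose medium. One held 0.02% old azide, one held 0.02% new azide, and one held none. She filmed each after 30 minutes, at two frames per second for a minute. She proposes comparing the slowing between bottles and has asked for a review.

Compare the two bottles within each day, as she proposes. That pairing removes variation between cultures, and her design supports it.

Equal azide doses can act unequally when one sample is dosed directly in its growth medium and another is first washed without sugar. The directly dosed sample slows considerably more, possibly because its cytosol becomes more acidic. Here the cells were washed as one batch and divided afterwards, then exposed in identical medium for the same time. Delivery was the same for both bottles, so it cannot create a difference between them. The ordinary analysis should go ahead.

1. Agree on how large a difference between bottles would matter, using the assay's normal repeatability as a guide. Do this before looking at the answer.
2. Apply the same detection and linking settings to every movie.
3. Calculate the ensemble mean square displacement for each tube, and take the slope over the first ten lags as K.
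4. For each bottle, calculate slowing as 1 − K(azide)/K(no azide), using that day's drug-free tube.
5. Subtract old from new for each day. Report the three differences and their mean with a confidence interval. Days are the replicates, since tracks from one tube share a preparation.
6. Accept the new bottle if the interval lies inside the agreed margin. If it is too wide to decide, add days. If the bottles clearly differ, remake both stock solutions and repeat before rejecting either.

There is no reason to add a directly dosed tube, or to run acidification and shrinkage controls. She is asking whether two bottles behave alike in one fixed assay, and makes no claim about why the particles slow. She should record the lot numbers and continue with her existing procedure.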